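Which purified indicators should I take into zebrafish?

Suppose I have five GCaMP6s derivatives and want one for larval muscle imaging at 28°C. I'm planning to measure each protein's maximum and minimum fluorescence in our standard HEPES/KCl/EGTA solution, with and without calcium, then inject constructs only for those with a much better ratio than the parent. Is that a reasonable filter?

Test whether magnesium changes each derivative's lead over the parent before you use that filter. Divide each protein, including the parent, between two EGTA solutions at 28°C and your target cytosolic pH. Supply about 1 mM free Mg²⁺ in one and match its ionic strength with KCl in the other. In triplicate, read fluorescence, saturate with calcium at constant pH, and calculate maximum over minimum. Then express each range relative to the parent's in the same solution.

The reason is that muscle cytosol contains magnesium. Purified jGCaMP8f loses roughly three quarters of its range at 2 mM because its calcium-free state brightens, whereas its F366H and F366A mutants lose far less. A useful variant can therefore seem unremarkable without magnesium. For your proteins and temperature, that is something to check for.

Use the magnesium values if any relative range shifts by more than replicate scatter, even if the ranking holds. If none does, keep your usual filter. The check says nothing about affinity or kinetics, so compare the survivors with GCaMP6s in larval muscle and choose the winner there.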